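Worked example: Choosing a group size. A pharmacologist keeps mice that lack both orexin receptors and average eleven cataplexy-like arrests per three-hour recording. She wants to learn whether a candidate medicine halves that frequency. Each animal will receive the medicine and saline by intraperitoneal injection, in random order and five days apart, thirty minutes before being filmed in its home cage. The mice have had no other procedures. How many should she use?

The calculation depends chiefly on the control count, so first ask whether the delivery procedure will change it. When mice are cannulated in the pons and infused shortly before recording, vehicle counts can be about 95% below baseline, and suppression becomes almost undetectable. These animals, however, are unoperated and dosed intraperitoneally. Saline by that route leaves arrests near their usual frequency, so she can use her baseline as it stands.

For a crossover with 80% power at a two-sided 5% level, the number of mice is approximately

n = 7.85 × [1/m + 1/(Rm)] / (ln R)²,

where m is the expected saline count per mouse and R is the ratio of drug to saline rates. Substituting m = 11 and R = 0.5 gives 4.5, which rounds up to five mice.

This is a minimum, since counts often vary between sessions more than the formula assumes. She should settle the final number by negative binomial simulation from her existing recordings, then run the crossover as proposed.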